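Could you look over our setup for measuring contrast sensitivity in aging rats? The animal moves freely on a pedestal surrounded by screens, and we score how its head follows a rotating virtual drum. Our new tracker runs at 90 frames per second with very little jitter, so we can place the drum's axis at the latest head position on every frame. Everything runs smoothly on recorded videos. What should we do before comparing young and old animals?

Add lag to the drum's position on purpose. Snapping it to the head enlarges stripes on one side, as if something were looming. A startled rat moves, the drum follows, and the rat may startle again. Recordings cannot reveal this because they never react.

Start by averaging the latest 60 positions, keeping stripe rotation and scored head angles outside that filter. Then test live rats, logging head and axis positions. Extend the average until shifts and jerks stop triggering each other, and use that setting at both ages. The evidence is qualitative and comes from mice, so let your rats determine the duration.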